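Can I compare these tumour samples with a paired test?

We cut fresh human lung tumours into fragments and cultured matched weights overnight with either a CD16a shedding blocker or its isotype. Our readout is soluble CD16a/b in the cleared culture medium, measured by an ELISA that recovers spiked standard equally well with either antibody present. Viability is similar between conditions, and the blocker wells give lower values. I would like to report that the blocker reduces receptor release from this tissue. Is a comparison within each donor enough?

Yes, go ahead. Tumour data become misleading when shedding is inferred from surface staining, which also depends on receptor synthesis and internalisation. In treated mice, that staining can drop despite effective therapy, which is why blood NK cells are preferred there.

You measured the released receptor itself, so you are not making that inference. Average the replicate wells, calculate log(blocker / isotype) for each donor, and test the mean against zero. Report the back-transformed ratio and its confidence interval as reduced release of CD16a/b, since your assay covers both forms.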